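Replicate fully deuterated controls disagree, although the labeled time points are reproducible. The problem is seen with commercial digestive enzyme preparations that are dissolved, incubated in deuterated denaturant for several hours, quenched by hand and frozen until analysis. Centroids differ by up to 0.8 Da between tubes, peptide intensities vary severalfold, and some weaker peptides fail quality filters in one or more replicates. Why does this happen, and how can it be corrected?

The likeliest cause is proteolysis during the long denaturant incubation. Commercial digestive enzymes often are, or contain, proteases, and molecules that remain folded readily digest those that have unfolded. Even 6 M guanidinium chloride may not inactivate them quickly enough. Each tube ends up with different fragments, changing peptide yields and deuterium retention. The native time points escape because folded protein resists cleavage.

Variable back exchange during manual quenching, freezing and thawing comes next, although it explains the centroids better than the intensities. Incomplete unfolding or aggregation is third.

To distinguish them, run a gel or intact mass before and after incubation. Fragments indicate proteolysis, a shift across all peptides in one tube suggests handling, and bimodal envelopes suggest incomplete unfolding.

- To stop proteolysis, inhibit before denaturing, for example with 1 mM PMSF or AEBSF for serine proteases. These covalent inhibitors can hide the catalytic peptide, so take its value from a parallel uninhibited control if it survives there. Rescue by inhibitor of peptides containing the enzyme's target residues confirms proteolysis. Alternatively, label pancreatic enzymes in deuterated 6 M guanidinium chloride near pD 2.5, warming until uptake plateaus. Pepsin needs the opposite treatment, inactivation at pH 8.
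- To standardize handling, prepare one batch, match the samples' D2O fraction and quench, flash freeze aliquots, and thaw each identically.
- To complete unfolding, add TCEP and briefly heat the inactivated protein.

If scatter persists, digest first, then dry and deuterate the peptides, accepting that losses during digestion are imperfectly represented. Your comparisons between states remain usable without this correction.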